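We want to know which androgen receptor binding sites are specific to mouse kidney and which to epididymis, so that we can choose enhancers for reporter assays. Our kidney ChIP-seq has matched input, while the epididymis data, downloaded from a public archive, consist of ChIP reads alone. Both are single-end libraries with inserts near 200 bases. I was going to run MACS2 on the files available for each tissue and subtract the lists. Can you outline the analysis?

Settle the kidney peak list before subtracting anything. Under your plan, kidney background would come from input, while epididymis background would come from the ChIP itself. An input that reads too low locally can admit many weak calls, which would then appear kidney-specific and waste your cloning effort.

Start by processing both tissues without a control, using `--nomodel --extsize 200 -q 0.05 -g mm` and one blacklist. Then rerun kidney with its input and see whether the total jumps severalfold.

Look at the newly gained sites on their own. Plot ChIP coverage across their summits and flanks, and count androgen response elements relative to matched random regions. Flat profiles with little motif enrichment mean you should leave those sites out. Sharp, motif-rich sites mean the input is useful and worth keeping for a kidney catalog. Either outcome is possible, as the evidence for input-driven inflation is slim.

For the tissue comparison itself, start from the identically processed no-control lists, removing obvious input pileups from both. Make sure familiar targets remain, record each run's total, and view both tissues' coverage before ordering constructs.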